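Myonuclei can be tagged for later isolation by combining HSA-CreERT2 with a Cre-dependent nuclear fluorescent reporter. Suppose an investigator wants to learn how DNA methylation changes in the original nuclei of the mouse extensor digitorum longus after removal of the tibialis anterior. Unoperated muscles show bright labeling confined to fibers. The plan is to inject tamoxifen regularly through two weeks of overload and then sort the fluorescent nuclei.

Complete the labeling about two weeks before the operation, and give no further injections. The clean pattern in resting muscle depends on satellite cells being quiescent. Once their descendants differentiate, they turn on the skeletal actin promoter, so ongoing tamoxifen may tag them even before they fuse. Newcomers would then be sorted as original nuclei, and their methylation mistaken for a response to load. Count the unlabeled myonuclei gained relative to sham muscle instead of dosing them away. This risk rests on limited, conflicting reports, so examine differentiating myogenic cells for the recombined reporter near day 5.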